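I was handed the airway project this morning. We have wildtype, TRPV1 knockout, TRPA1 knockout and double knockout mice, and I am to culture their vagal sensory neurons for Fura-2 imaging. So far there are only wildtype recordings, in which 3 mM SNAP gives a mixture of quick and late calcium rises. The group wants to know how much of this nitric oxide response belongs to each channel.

My instinct is to subtract each knockout from wildtype, but that assumes the remaining channel works normally. In dorsal root ganglion cultures, losing TRPV1 can take almost the whole late TRPA1 response with it, although briefly blocking TRPV1 leaves most intact. Subtraction would hand TRPA1's share to TRPV1. Concentrated mustard oil would not warn me, since it can still activate those cells.

So my key comparison is drug against deletion. I will start wildtype coverslips on 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1, add SNAP three minutes later, and separate onsets at about one minute. Late responses that need TRPA1 and survive BCTC, yet vanish in TRPV1 knockouts, would suggest lost support. I would then attempt rescue with ten minutes of 100 µM forskolin plus 50 µM m-3M3FBS, checking that double knockouts stay at background.

I should not presume the collapse, though. Its evidence is thin, findings vary between labs, and plenty of TRPV1 knockout neurons respond to lidocaine or hemin. First comes a vagal pilot, scoring response size alongside frequency.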